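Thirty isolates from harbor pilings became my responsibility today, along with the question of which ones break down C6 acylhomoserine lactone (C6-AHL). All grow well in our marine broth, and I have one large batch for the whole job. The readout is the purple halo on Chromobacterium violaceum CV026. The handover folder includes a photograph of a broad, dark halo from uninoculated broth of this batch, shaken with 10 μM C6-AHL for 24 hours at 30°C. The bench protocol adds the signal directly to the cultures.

My first question is whether the medium could erase the halo by itself. That can happen with R2A or casamino acids media made with seawater, and then every isolate looks active. In such cases, the cells have to be pelleted and given the signal in phosphate-buffered saline. But the photograph shows my own batch, at my dose, still giving a strong halo after the full incubation without cells. My isolates also grow in it. I can follow the bench protocol, which has the advantage of keeping secreted enzymes in the tube and the cells at their usual salinity.

1. I will grow each isolate in this broth for about 24 hours, or until turbid.
2. I will add C6-AHL to 0.5 mL of each culture to reach 10 μM, which is 2 μg/mL. Sterile broth with and without AHL will serve as routine controls.
3. All tubes will shake at 30°C and about 150 rpm for 24 hours.
4. I will check that each final pH is below 7.5. Growth can make a culture alkaline enough to inactivate AHL, so I cannot score tubes that miss this limit.
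5. I will overlay LB agar with 5 mL of 0.7% soft agar containing a 1:100 dilution of overnight CV026, cut 6 mm wells, and load equal volumes of cleared supernatant.
6. After 24 hours at 30°C, I will record reduced or absent halos, as long as the incubated AHL control is clearly purple.
7. I will repeat any hits with cultures heated at 100°C for 15 minutes. If the halo still disappears, adsorption or heat-stable activity may be responsible.
8. I will confirm depletion by ethyl acetate extraction and liquid chromatography with mass spectrometry, taking percent loss as 100 × (1 − sample signal / incubated control signal).

I can inoculate the broth this afternoon.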